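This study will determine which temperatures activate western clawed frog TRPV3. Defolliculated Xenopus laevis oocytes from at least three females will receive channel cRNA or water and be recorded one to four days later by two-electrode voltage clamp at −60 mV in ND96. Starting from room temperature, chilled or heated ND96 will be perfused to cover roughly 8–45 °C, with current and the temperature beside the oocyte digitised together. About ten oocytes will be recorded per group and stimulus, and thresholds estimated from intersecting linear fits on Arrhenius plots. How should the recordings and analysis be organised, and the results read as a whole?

Voltage clamp reports total membrane current, so TRPV3 opening at −60 mV adds inward current to the oocyte's background. Cooling could also alter endogenous conductances or electrode potentials, but water-injected oocytes share those channels, electrodes and solutions. Such effects would appear in both groups and cannot explain a substantial response confined to cRNA-injected cells.

We will therefore interleave the groups by female and day after injection, testing cooling and heating on separate oocytes at matched rates. Baseline-subtracted current will be plotted against measured temperature, and peak amplitudes compared between groups, accounting for donor. For each responding oocyte, log current magnitude will be plotted against reciprocal absolute temperature, with the intersection of the shallow and steep fits giving its threshold. Thresholds will be reported as mean and standard deviation.

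A steeply rising current on cooling or heating, reproduced across females and absent from controls, will be read as TRPV3 activation at that threshold. If the opposite stimulus gives only control-sized currents, it does not activate the channel over the range tested.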